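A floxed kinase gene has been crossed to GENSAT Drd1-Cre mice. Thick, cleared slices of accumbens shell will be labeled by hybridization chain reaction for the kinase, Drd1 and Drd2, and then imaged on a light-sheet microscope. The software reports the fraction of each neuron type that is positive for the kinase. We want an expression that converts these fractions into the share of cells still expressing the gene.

Measure both neuron types against Cre-negative and germline-null slices processed alongside. Recombination is permanent, so adult markers cannot guarantee sparing, and this driver can remove a transcript from most shell D2 neurons too.

Suppose a share r of one type retains expression. Those cells score positive at the Cre-negative rate C. The remainder score at the null rate N, which can reach about a fifth even with probes targeting deleted exons. The observed fraction is therefore K = rC + (1 − r)N, giving r = (K − N)/(C − N).

Evidence for D2 loss covers one gene, so calculate r for both types yourself.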